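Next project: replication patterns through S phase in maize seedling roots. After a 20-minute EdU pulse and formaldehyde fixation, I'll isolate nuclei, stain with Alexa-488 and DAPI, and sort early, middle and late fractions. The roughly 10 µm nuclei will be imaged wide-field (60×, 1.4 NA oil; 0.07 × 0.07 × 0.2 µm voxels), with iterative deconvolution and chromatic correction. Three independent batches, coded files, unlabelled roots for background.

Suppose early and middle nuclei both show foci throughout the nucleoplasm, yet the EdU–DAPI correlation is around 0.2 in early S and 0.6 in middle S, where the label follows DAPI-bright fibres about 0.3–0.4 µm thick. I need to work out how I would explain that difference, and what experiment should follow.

The obvious reading is that early S mainly copies open, weakly stained chromatin, while middle S copies the more compact, DAPI-bright fibres. The two are interspersed, so both stages show foci throughout the nucleoplasm.

Could blur or deconvolution create that difference? My resolution is roughly 0.25 µm laterally and 0.6 µm axially, so the fibre widths are approximate and the absolute correlations depend on processing. But the sampling is adequate, colour shifts are corrected, and both fractions share the same optics and processing. Blur would tend to merge neighbouring compartments at both stages. If it were forcing the label onto the fibres, early nuclei should show that too, and they don't. It is not a plausible source of a jump from 0.2 to 0.6.

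The biological reading holds, and I'd explain the result as a shift in replication from less to more condensed chromatin. Next I'll sequence EdU-labelled DNA from each sorted fraction, expecting early DNA to be richer in genes and accessible regions, and middle DNA in the intervening retrotransposon blocks.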